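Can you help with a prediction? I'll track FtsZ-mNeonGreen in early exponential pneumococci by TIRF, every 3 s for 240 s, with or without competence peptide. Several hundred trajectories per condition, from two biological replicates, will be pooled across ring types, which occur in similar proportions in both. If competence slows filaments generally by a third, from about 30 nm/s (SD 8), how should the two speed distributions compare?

Let's start with the shift we expect. Taking a third off 30 nm/s gives 20 nm/s. If every filament slows proportionally, the SD falls from 8 to about 5.3 nm/s, although it will stay nearer 8 if much of the spread is measurement noise.

Now we check whether the imaging can follow that. In 3 s, a filament advances 90 nm in controls and 60 nm with competence. Both steps are below optical resolution, but we fit movement over many frames and can locate a spot to roughly a few tens of nanometres. Crossing roughly 500 nm of visible ring takes 17 or 25 s, giving about six or eight frames. Both speeds are measurable, and the 240 s movie comfortably contains either passage.

Could pooling ring types hide the change? If only a fifth of the filaments responded, our mean would fall by just 2 nm/s. But we are predicting a general slowdown, so every ring type shifts. Their proportions are also similar between conditions, leaving no appreciable change in composition to offset a 10 nm/s drop.

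We should therefore see the whole competence distribution move left, centred near 20 rather than 30 nm/s and probably somewhat narrower. The curves will still overlap, with roughly 95% of speeds between 14 and 46 nm/s in controls and between 9 and 31 nm/s with competence, assuming bell-shaped distributions and proportional scaling. The shift is about 1.25 control SDs, so it should be obvious with several hundred trajectories and visible in each replicate.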